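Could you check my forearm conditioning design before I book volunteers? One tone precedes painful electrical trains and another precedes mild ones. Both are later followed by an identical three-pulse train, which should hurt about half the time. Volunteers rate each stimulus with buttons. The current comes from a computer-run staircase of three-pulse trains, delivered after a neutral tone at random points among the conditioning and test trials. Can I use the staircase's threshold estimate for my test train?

Yes, use it as it stands. A downward correction is needed when people dial in their own threshold, because that stimulus can hurt considerably more once it arrives unpredictably among painful trials. Your volunteers' buttons only record ratings. The computer already measures threshold with the same train, unpredictability and painful neighbours as at test, so subtracting a margin would risk too few painful reports.

Aim the staircase at 50% painful and give both tones the same test current. Run your usual pilot, then compare each volunteer's proportion of painful reports between tones.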